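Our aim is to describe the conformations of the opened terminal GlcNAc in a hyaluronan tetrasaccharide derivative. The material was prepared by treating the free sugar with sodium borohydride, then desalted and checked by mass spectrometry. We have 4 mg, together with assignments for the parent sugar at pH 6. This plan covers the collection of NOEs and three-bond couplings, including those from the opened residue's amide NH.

We will work at pH 6, as is customary for hyaluronan. A search extending to about pH 10, with 9.4 as the favored candidate, is warranted when a sugar carries a 2-aminobenzoic acid label whose aniline NH must be seen alongside the amide. That proton appears to keep exchanging by protonation even in mildly basic solution. Borohydride reduction alone gives an alditol with no aniline NH. Our only NH protons are amides, and raising the pH would simply speed their exchange.

The sample will be dissolved in 95% H2O and 5% D2O. After a 1D spectrum confirms sharp amide signals at the working temperature, we will record assignment spectra, the NOESY and the couplings under the same conditions.

Proton and carbon shifts will be compared with those of the parent sugar. Residues whose shifts are unchanged will take their known conformations. The opened residue will be fitted to its own NOEs and couplings as an ensemble, because an acyclic chain may populate several conformers. No second set of assignments is needed, since the restraints already come from near-neutral solution.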